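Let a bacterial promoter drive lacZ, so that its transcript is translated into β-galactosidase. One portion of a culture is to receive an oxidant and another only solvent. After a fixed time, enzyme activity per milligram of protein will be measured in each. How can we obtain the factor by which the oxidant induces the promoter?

Write activity as A = kM, where M is lacZ mRNA and k is activity per unit of transcript. Then:

A(treated)/A(control) = mRNA fold change × k(treated)/k(control).

The activity ratio therefore equals induction only when k is unchanged. For *ahpC*-lacZ in *Mycobacterium smegmatis* given cumene hydroperoxide, k falls, so activity understates induction. Elsewhere, its constancy needs testing.

Check that activity survives the same exposure in an extract, then that its fold change matches lacZ mRNA in replicate intact cultures. Unless both hold, measure the mRNA ratio directly by quantitative RT-PCR.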